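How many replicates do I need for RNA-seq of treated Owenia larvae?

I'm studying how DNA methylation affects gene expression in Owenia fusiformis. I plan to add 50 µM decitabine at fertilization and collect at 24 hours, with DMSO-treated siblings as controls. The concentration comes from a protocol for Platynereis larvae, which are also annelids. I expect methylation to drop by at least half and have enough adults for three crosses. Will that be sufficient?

Your protocol comes from another species and starts after cleavage. In Owenia zygotes, decitabine blocks the first division. Swapping in 5-azacytidine is unlikely to help, since it disrupts development without detectable demethylation. Zebularine is the preferred analog, but at 50 µM expect only a few percent loss and mostly small, immature larvae.

Use your three crosses as a pilot. Run zebularine (10, 25, 50, 100 µM) beside GSK-3484862 (around 5 µM), matching the DMSO. The latter works well in Nematostella but still awaits validation in annelids.

Score cleavage, gastrulation, survival and larval organs, then do shallow enzymatic methyl sequencing with conversion controls. Within each cross, subtract the treated fraction of methylated CpG calls from the control fraction. Go with the lowest dose giving consistent loss in larvae that have gastrulated and kept their body plan.

Your replicate number for 80% power is then approximately 8(s/d)² + 2, where d and s are those differences' mean and standard deviation.

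Confirm the final loss globally, as significant regions may be absent, and back any causal expression claims with independent evidence.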